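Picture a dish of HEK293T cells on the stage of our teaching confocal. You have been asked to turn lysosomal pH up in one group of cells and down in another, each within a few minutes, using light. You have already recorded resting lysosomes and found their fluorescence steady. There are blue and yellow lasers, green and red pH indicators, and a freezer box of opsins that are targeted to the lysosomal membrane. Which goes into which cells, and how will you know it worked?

To turn pH up, choose NpHR3.0, a chloride pump. Many of you will have picked ChR2 because it conducts protons. Yet while V-ATPase is active, ChR2 acidifies the lumen, and it alkalinises only after bafilomycin A1 stops the pump. Perhaps escaping cations relieve the voltage that restrains pumping, but this remains unproven. Choose by the measured net effect.

First, coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin. Take a baseline with dim 488 nm light, then stimulate at 594 nm. Expect brightening over one to three minutes.

Second, set up acidification. ArchT uses the same optics and dims pHluorin in roughly a minute, but that applies after two hours in 1 µM bafilomycin. At rest, pHluorin is already too quenched to show much. For untreated cells you can use ChR2, stimulated at 488 nm. Imaging pHluorin would open that channel, so load pHrodo Red dextran at 10 µg/ml for six hours and chase for one. This dye brightens as pH falls, which should take a minute or two.

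Third, subtract background and divide by the prestimulation signal to get F/F0. Find the lowest laser power that gives a clear response while identically illuminated cells with only tag and reporter remain flat.

Fourth, confirm the direction. If it is unexpected, repeat in bafilomycin, where a reversal implicates V-ATPase. DQ-BSA provides a slower check, as degradation decreases with NpHR3.0 and increases with ArchT or ChR2. A single cathepsin can mislead, since B and L respond oppositely. Nuclear TFEB is no proof of lost acidity either, because ChR2 produces it too.

Finally, add plasma-membrane and nonconducting opsins to test location and ion flow, remembering that they cannot isolate pH from voltage or other ions. Calibrate before quoting pH units. All this rests on limited replication in one cell line and says nothing about how long the shift lasts, so recheck in other cells or wherever V-ATPase is impaired.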